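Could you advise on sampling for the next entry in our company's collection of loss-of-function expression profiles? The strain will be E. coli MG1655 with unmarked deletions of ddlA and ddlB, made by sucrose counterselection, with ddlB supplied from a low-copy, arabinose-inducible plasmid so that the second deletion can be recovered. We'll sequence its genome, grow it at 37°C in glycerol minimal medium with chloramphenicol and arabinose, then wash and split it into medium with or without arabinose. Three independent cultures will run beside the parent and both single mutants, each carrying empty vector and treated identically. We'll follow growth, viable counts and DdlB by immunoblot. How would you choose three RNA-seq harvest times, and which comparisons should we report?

Your harvest times should follow the depletion, because removing arabinose leaves existing DdlB to be diluted by growth. In glycerol that could take many hours, and I can't predict the lag without knowing how much excess enzyme the plasmid supplies. Once D-alanyl-D-alanine becomes limiting, cells will probably keep growing briefly and then lyse. The main risk is a late sample dominated by damaged cells and unrepresentative survivors, which your growth curves and viable counts should let you avoid.

Arabinose withdrawal will also change carbon metabolism, since MG1655 consumes the sugar. A simple comparison with and without it would mix that response with ligase loss, but your identically treated parent lets you estimate the sugar effect. It also shares the wash, vector and chloramphenicol exposure. Deleting ddlB could disturb downstream ftsQAZ expression, although that should show in the single mutant and is common to both arms of the depletion strain. Genome sequencing covers suppressors acquired during construction, so I see no need for more strains.

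Run one pilot with your planned measurements every half hour, diluting into warm medium as needed to keep growth exponential. Use it to fix three times: when DdlB has clearly fallen but growth is normal, when growth first departs from the induced culture, and the last point before optical density or viable counts fall appreciably. Harvest all strains and both arms at those times, at comparable densities. Report as your primary result the withdrawal effect in the depletion strain minus the withdrawal effect in the parent at each time, treating split cultures as paired. Alongside it, report each single mutant against the parent, and the induced depletion strain against the induced parent to show how complete the rescue is. The middle time should serve as the collection's main profile.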